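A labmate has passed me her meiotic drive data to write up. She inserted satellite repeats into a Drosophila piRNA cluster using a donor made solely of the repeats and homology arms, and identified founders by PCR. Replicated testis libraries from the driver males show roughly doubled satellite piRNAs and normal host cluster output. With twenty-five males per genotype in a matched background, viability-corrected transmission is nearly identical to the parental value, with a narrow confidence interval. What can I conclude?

I should report the null as it stands. I would hesitate if a selectable marker with a strong promoter remained in the cluster, since that may leave small RNAs plentiful yet inactive and would call for excision and retesting. Her donor carried only repeats and homology arms, so there is no such promoter and nothing to excise. I will present the transmission difference with its confidence interval beside the sequencing results, and state that roughly doubling these piRNAs did not detectably weaken this driver haplotype. Other doses and haplotypes remain untested.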